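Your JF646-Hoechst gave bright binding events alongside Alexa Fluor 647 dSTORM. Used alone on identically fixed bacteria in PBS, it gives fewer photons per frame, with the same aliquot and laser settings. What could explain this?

My best bet is the buffer. JF646-Hoechst needs no switching buffer, since binding supplies the blinking, but it gives more photons per frame in Tris with cysteamine (MEA), the usual base of a dSTORM buffer, than in PBS. These are the causes I would consider, likeliest first.

1. The dye has lost the Tris and MEA. Use fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. Keep the whole recipe, as it is unclear which ingredient matters. The thiol should not shorten events, and an oxygen scavenger is normally unnecessary. If events are short as well as dim, suspect bleaching and add the scavenger back, typically 0.5 mg/mL glucose oxidase, 40 µg/mL catalase and 10% glucose. Make it fresh and seal the well, since it acidifies in air.

2. Some of the bright events were Alexa Fluor 647. The two dyes are practically indistinguishable in a standard far-red channel, and Alexa Fluor 647 blinks are very bright. Check whether the bright events in the old data follow the nucleoid or the labelled target. If they follow the target, your present counts may be normal, and future two-target experiments would be cleaner with JF549-Hoechst.

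3. The illumination at the sample has changed. PBS has a lower refractive index than glucose-rich buffer, so the same near-critical beam angle can give shallower illumination that misses much of the nucleoid. Readjust the HILO angle and refocus at mid-cell.

The quickest test is to image one well without Alexa Fluor 647, first in PBS, then in the Tris and MEA buffer, and then in your complete dSTORM buffer, washing three times between them. Keep the probe concentration, exposure and fitting settings the same, optimise the angle each time, and compare photons per frame and event duration before merging. If brightness returns, it was the buffer. If it stays low in all three, the original bright events were probably Alexa Fluor 647.

If you prefer to stay in PBS, lower the power until events last two or three frames at about 20 ms, then merge consecutive localisations. Should a scavenger without thiol make the dye blink excessively, try adding 1 to 2 mM Trolox.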